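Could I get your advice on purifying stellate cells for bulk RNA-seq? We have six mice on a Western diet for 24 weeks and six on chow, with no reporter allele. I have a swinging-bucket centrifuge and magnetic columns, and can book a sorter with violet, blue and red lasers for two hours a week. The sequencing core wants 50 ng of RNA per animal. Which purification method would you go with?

I'd use pronase/collagenase perfusion and a Nycodenz gradient, then sort on retinoid autofluorescence with the violet laser. It needs no reporter, and sorting removes the lipid-laden macrophages that float with stellate cells in fatty liver and could masquerade as a diet effect.

- Perfuse at 37°C and about 5 mL/min with EGTA buffer for 2 minutes, pronase (about 0.4 mg/mL) for 5, and collagenase D (about 0.1 U/mL) for 7. Stir with both enzymes and DNase for another 20 minutes, then strain at 70 µm.
- Wash at 580 g, resuspend in roughly 9.5% final Nycodenz, overlay with buffer and spin at 1,400 g for 20 minutes at 4°C without the brake. Collect the interface.
- Sort live, CD45-negative, CD31-negative singlets that are bright at 450/50, using a 100 µm nozzle. Keep antibodies and viability dye off the violet laser and out of FITC, and check that your markers survive pronase.
- Aim for at least 100,000 cells per mouse, collected into TRIzol LS. Extract with a micro column and DNase, and quantify fluorometrically. That should usually provide 50 ng, but pilot it first, ideally including a fatty liver.

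Two mice per slot is comfortable, and four is possible with practice. Balance diet and chow within every session, stagger diet starts if you still can, and include sort day in the analysis. Check Lrat, Des and Rbp1 enrichment against Clec4f, Ptprc, Pecam1 and Alb by qPCR before submitting.

Both flotation and sorting favor retinoid-rich cells, so keep the gate generous to retain more activated ones. Fatty, fibrotic livers can also yield fragile, droplet-rich, Lrat-low cells that appear to be stellate and autofluoresce green as well as blue, so a violet gate alone may mix them in. Your diet may not produce them, so check unstained pilot cells against chow under 488 nm excitation. If present, co-stain for desmin, CD45 and F4/80 to exclude macrophages, then decide whether to include them or collect them separately. If RNA falls short, ask for a low-input library for all twelve rather than pooling mice.

If sorter time proves unworkable, follow the gradient with magnetic depletion of CD45 and CD31 cells, which is easier to schedule but less pure. If the most activated cells are your main interest, single-nucleus sequencing of frozen liver avoids the retinoid bias, so tie off and freeze a small lobe before the enzymes go in.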